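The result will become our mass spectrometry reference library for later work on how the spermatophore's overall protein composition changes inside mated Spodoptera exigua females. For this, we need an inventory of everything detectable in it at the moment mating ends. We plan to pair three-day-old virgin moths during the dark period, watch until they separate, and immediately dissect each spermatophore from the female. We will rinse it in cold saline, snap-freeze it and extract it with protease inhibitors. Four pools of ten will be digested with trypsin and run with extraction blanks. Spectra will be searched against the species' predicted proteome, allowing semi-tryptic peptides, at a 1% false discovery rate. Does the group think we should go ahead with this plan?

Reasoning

What you will collect is a set of peptide spectra, matched to predicted proteins and attributed to the spermatophore as it exists when the pair separates. The attribution needs the most thought, because the structure forms inside the female and has already met her secretions by then.

Some identified proteins will therefore probably be hers. That would undermine a claim about what the male contributes, but you want everything present at the end of mating, so female proteins within it belong on the list. Loosely adhering fluid should be reduced by the rinse, and the blanks will reveal contaminants introduced during extraction.

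Proteolysis may also have begun during copulation. Again, cleavage before separation is part of the state you are describing. A fragment cut at one end by a moth protease and at the other by trypsin would be missed by a strictly tryptic search, but your semi-tryptic search allows for it. Immediate dissection, freezing and inhibitors limit further digestion, and an occasional extra cut rarely erases every identifying peptide from a protein.

The wider search does create more opportunities for chance matches. False discovery control responds by demanding better scores, so the cost is mainly some sensitivity. The tough wall may likewise yield fewer peptides than the soft contents, and proteins missing from the predicted proteome will go unnamed. Those are normal limits on what is detectable, and you are not claiming that an unlisted protein is absent.

As for sampling, pooling dilutes proteins peculiar to one moth, but forty spermatophores give good coverage of shared ones. A protein present in a tenth of individuals has about a 99% chance of entering at least one pool, since 0.9 to the fortieth power is roughly 0.015. Four pools also show which identifications recur.

Yes, you should go ahead with this plan. The sampling time and search strategy fit the reference you want, and I am fairly confident it will serve that purpose.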